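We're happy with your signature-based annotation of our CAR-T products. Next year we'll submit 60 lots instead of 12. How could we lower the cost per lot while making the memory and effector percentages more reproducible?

The best route is to pool lots in each sequencing run and lock the annotation pipeline. Pooling cuts library costs, while fixed rules reduce both analyst time and variation.

- Freeze aliquots and run six to eight lots together. Hashtag antibodies identify each lot, or genotypes can do so when the donors differ.
- Aim for 2,000 to 3,000 usable T cells per lot. That gives a 95% sampling margin of about two percentage points, though you'll need more if reporting only CAR-positive cells.
- Start at about 20,000 reads per cell. Downsampling the existing 12 lots will show how low you can go before percentages move.
- Fix the signatures, thresholds, QC rules and software versions. Use per-cell scoring such as UCell, treat CD4 and CD8 separately, and retain an unassigned category.
- Standardize thawing and time to capture, and include the same reference lot in every run to measure drift. Bank enough vials for the whole year now.

If the memory and effector boundary remains unstable, add a small CITE-seq panel with CD45RA, CD45RO, CD62L, CD27 and CD95, since standard RNA counts don't resolve CD45 isoforms. If you only need the percentages, flow cytometry on all lots with sequencing on a subset is cheaper still.

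Before switching, rerun three or four existing lots in duplicate to confirm that next year's numbers will be comparable.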